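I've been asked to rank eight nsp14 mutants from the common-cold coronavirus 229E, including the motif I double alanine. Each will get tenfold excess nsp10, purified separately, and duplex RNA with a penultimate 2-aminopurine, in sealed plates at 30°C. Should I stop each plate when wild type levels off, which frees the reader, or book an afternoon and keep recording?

Evaporation is the obvious objection to a long run, but the plates are sealed.

What bothers me is letting the fastest sample set the clock. Whenever a signal needs successive steps, a slow catalyst starts with a silent interval. My reporter needs two excisions, so stopping early could tie weak mutants at zero, and I would readily believe that of the double alanine.

Yet even for SARS-CoV-2, labs dispute whether D90A/E92A is dead. It can show an nsp10-dependent lag and slow rise with this reporter, although FRET and gels elsewhere detect nothing, for unknown reasons. For 229E, I'll have to find out.

I'll book the afternoon, take enzyme-free RNA as zero, and rank by lags and subsequent slopes per unit enzyme. Before calling any rise RNase contamination, I'll run nsp10 and each variant singly, then together at the same concentrations. A comparable rise from one protein would suggest contamination, whereas needing both would support nsp14 catalysis without excluding wild-type carryover. I'll also check the double mutant on a gel.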